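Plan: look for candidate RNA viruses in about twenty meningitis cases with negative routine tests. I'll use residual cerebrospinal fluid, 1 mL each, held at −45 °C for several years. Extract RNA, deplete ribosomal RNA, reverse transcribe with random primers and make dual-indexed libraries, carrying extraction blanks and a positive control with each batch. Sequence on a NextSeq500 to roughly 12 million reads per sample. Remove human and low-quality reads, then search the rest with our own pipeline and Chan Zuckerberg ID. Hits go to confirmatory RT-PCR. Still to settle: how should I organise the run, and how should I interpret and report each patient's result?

Your sequencer will count whatever became a library molecule, whether it came from the patient, a reagent or a neighbouring sample. Even virus-free fluid will yield human reads, background bacteria and a few viral matches.

The first concern is that host material and storage losses could hide a real virus. At 12 million reads, a virus making up one part in 100,000 gives about 120 reads, enough for identification if they are distinct fragments. At one part in ten million it is effectively invisible. Spinal fluid can fall on either side, especially if it is rich in cells or was taken late. Continuous storage at −45 °C should leave short fragments usable, so some missed infections and partial genomes are much likelier than wholesale failure.

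The second concern is false signal from reagents or the positive control. A handful of stray reads could resemble a weak infection, but your blanks, dual indexing and RT-PCR address this well. Agreement between pipelines cannot exclude contamination, because both see the same reads.

The plan is sound for finding candidates. Reserve some fluid first, include DNase treatment, and spike each sample with a little MS2 to check recovery. Process small batches with a blank and a modest, unrelated positive control, use unique index pairs, and sequence the controls alongside. Roughly 240 million patient reads plus controls fit one high-output run. Set the candidate threshold beforehand, for example three non-overlapping genomic regions and tenfold enrichment over any signal in the blanks, and follow up weaker hits to plausible neurotropic viruses too.

Report each patient as confirmed detection, unconfirmed candidate, no RNA virus detected, or technically inadequate, giving unique reads, coverage and spike recovery. Confirm from a fresh extraction and judge causation against the clinical picture. State explicitly that a negative result does not exclude viral meningitis.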